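Dear student,

To measure oxidised glutathione in a drop of blood, biochemists protect it with a reagent, extract that reagent with solvent, and run an enzyme assay. After dichloromethane extraction, samples read low against unextracted standards, probably because dissolved solvent follows them and slows the enzyme.

Marine chemists have a related difficulty when measuring surfactants with dyes. If they pool the extracts from two collection cartridges, negatively charged surfactants mask positively charged ones, probably by pairing with them. In both cases the target is there, but its companions keep it from registering.

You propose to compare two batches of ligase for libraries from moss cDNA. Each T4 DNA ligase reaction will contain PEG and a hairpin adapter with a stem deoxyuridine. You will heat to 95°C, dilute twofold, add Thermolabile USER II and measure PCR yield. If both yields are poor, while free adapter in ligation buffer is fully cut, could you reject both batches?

You could not. Your free adapter resembles the unextracted standard, while your cDNA, like the pooled extract, brings company. Successfully ligated molecules will stay closed and amplify poorly, so good ligase would look bad. Giving the control the same treatment could expose the problem, but would not recover your library.

USER II cuts only around a tenth of ligated product in the heated reaction, however well it handles free adapter. We don't know what is responsible, but purification lifts cleavage to about 86% and loses only about 9%.

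Please keep your stem design, since loop positions cut less well. Bring each 20 µL ligation to 50 µL, use a silica column that retains short single strands, and elute in 16 µL water. Add 2 µL of 10× CutSmart and 2 µL of USER II (1 U/µL), incubate at 37°C for 15 minutes, and purify again before comparing yields.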